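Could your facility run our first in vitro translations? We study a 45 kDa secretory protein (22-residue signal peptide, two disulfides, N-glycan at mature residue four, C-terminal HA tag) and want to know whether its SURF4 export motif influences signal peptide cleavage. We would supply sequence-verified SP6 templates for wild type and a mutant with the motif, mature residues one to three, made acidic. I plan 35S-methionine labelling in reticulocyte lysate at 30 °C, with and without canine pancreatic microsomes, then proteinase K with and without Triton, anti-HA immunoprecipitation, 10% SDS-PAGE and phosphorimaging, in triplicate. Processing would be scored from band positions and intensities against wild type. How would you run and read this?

Reticulocyte lysate with microsomes suits this question, because targeting, translocation and signal cleavage all occur without ER export. It will test the motif's local effect on processing, so functional SURF4 trafficking is unnecessary. The C-terminal HA tag survives cleavage, and proteinase K with and without Triton identifies translocated material. Incomplete disulfide formation is unlikely to matter, since cleavage generally precedes folding and the gel will be reducing.

The difficulty is assigning the bands. Removing 22 residues subtracts roughly 2.4 kDa, while adding one core glycan contributes roughly 2.5 kDa. Cleaved, glycosylated protein could therefore run almost exactly with untouched precursor at 45 kDa on a 10% gel. Protease protection shows that a chain entered the microsomes, but does not establish that it was cleaved.

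The mutation adds to that ambiguity. It sits immediately beside the glycosylation site, so it could alter glycan occupancy independently of cleavage, although evidence for that effect is mixed across labs. An uncleaved signal peptide could also hold that site too near the membrane for efficient glycosylation. A changed band pattern could thus reflect either modification, while a real cleavage defect could leave the pattern unchanged. The acidic residues may also shift mobility themselves, making wild type an unreliable size reference.

I would run it with two additions. First, split the immunoprecipitates, including the protease-protected samples, and treat half with Endo H, so that cleavage is the remaining size difference. Second, translate a version of each construct lacking the signal peptide as a mature-size marker, running it beside the corresponding no-microsome precursor far enough to separate them. Score the cleaved fraction within protected, deglycosylated material, allowing for methionines lost with the signal peptide. I am confident that overlapping bands are a serious risk in the original scoring, and reasonably sure this version would reveal a substantial cleavage defect, though a modest slowing could escape an endpoint assay.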